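Fused almost whole to a tagging enzyme, the membrane protein AMFR barely labels its binding partners. Short soluble fragments label them well, possibly because the enzyme has better access. The longer version contains everything necessary, yet fails.

Likewise, replacing three phosphate-accepting serines can trap a yeast assembly factor on immature ribosomes, while replacing six lets it work normally, probably by loosening its grip. In both cases, taking away more repairs a defect seen after taking away less.

**Exercise**

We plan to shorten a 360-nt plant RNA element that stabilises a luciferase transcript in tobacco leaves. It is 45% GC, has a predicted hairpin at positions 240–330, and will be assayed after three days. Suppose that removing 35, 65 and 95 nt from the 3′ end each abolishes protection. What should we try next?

**Solution**

All three cuts leave part of one structure behind. Leftovers can disable an otherwise sufficient core, so these constructs may resemble the long fusion and the triple mutant. The resemblance is one of pattern: here the suspected culprit is mispairing RNA. Accepting the failures could make a dispensable hairpin look essential.

Consecutive inactive truncations do not prove that the missing RNA is needed. Remove the hairpin entirely, ending constructs at 235, 228 and 220, and compare them with full-length and no-element controls. Stop only when deeper cuts, including loss of the next whole domain, stay inactive. Place the boundary at the shortest reproducibly active construct, even if longer ones fail.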